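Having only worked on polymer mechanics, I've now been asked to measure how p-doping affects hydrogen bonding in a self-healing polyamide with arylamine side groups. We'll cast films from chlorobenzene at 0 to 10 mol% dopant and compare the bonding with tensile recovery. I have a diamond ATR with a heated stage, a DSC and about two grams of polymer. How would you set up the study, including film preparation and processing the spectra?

I'd use 0, 1, 2.5, 5 and 10 mol% per arylamine, with three 100 mg films each. Spend the remainder on trials and controls containing the dopant's anion as an inert salt, because anion binding and oxidation can both mimic changes in amide bonding.

- Cast from about 50 mg/mL into PTFE moulds, roughly 3 cm square for 100 µm films. Evaporate slowly in the dark, then vacuum dry near 60 °C to constant mass. Store dry, since water and solvent both accelerate healing.
- Run DSC on 5 mg at 10 °C/min. If doping raises Tg, slower healing may simply reflect lower mobility.
- Collect 64 ATR scans at 4 cm⁻¹ on both faces to catch segregation. Heat in 10 °C steps to about 120 °C, with matching backgrounds, then cool to check reversibility.
- Apply identical ATR and baseline corrections, and normalise to aliphatic C–H, since aromatic bands change on oxidation. Fit amide I with constrained free and bonded components, near 1680 and 1640 to 1660 cm⁻¹. Treat area fractions as an index, with N–H as a cross-check.
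- Test intact and healed strips at fixed healing time, temperature and strain rate, and plot toughness recovery against that index.

Borrow a UV-vis-NIR to confirm that doping survives drying and heating. If Tg shifts much, also compare healing at equal offsets above it.

If your amides sit directly on the arylamine rings, treat free N–H loss as an upper bound on added bonding, since each radical cation may alter several neighbours' spectra. Your polymer may differ from small triarylamine amides here, so check whether any new bands near 3200 and 1566 cm⁻¹ track the radical absorption, and don't count them as bonded amide.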